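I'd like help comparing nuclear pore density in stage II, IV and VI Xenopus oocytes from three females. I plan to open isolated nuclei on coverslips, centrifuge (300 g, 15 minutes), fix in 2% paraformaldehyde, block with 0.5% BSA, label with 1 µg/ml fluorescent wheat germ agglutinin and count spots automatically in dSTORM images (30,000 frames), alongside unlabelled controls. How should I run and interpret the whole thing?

I'll follow a pore from the nucleus to the count. First its envelope is opened and spun flat, where folds could double the apparent density and tears could lower it. These are mostly visible, local faults, so I'd select intact, single-layered regions and keep buffers and handling identical across stages.

Next the lectin binds O-GlcNAc on nucleoporins. Could other glycoconjugates be counted too? Unlabelled controls wouldn't reveal them, but pores occur at roughly tens per square micrometre, so even a 10% error needs several pore-sized impostors in every square micrometre. On a clean envelope that is unlikely, and adherent yolk or annulate lamellae generally form recognisable patches that I can exclude.

Finally, each pore becomes many blinks, which could be split or merged. A labelled channel roughly 40–50 nm wide, with neighbours over 100 nm away, is comfortably resolved, so I'd correct drift and count clusters using fixed size criteria, checked by eye.

I'd run it as planned, imaging in thiol switching buffer and dividing counts by intact envelope area, with stages compared within each female. I'd read consistent differences as real changes in pore density. Because nuclei grow, falling density can accompany rising pore number, so I'd also measure nuclear diameters before opening them.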